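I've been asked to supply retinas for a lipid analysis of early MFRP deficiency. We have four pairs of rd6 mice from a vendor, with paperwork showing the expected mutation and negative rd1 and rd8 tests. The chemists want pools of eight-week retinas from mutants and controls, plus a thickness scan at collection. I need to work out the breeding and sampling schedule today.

If I simply breed and pool, I could report a lipid change from MFRP deficiency that really reflects missing photoreceptors. Vendor rd6 mice can carry *Pde6b* rd10, and homozygotes lose their outer nuclear layer by six weeks. Two unremarkable carriers would give me about one such pup in four, and pooling would hide it.

The paperwork doesn't help, because the rd1 test reads exon 7 and rd10 sits in exon 13. So before pairing, I'll amplify exon 13 from all eight founders and Sanger sequence c.1678C>T. I want only C on the coding strand. C with T is a carrier, and T alone is a homozygote. I'll breed only rd6 homozygotes free of rd1, rd8 and rd10, save their DNA, and test any replacements.

I'll also book optical coherence tomography at four and six weeks for the first litters, then watch later generations. A subset with detachment or severe thinning would warn me of something the panel missed.

With only one affected colony to go on, I can't guess the odds, but eight amplicons will answer for ours.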